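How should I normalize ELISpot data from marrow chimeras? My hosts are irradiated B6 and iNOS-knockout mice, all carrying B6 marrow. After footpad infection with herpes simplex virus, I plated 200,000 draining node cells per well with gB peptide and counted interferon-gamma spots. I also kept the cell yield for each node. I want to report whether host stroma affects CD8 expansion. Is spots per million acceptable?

Most people would try spots per million, then multiply by yield to get spots per node. Neither separates expansion from recruitment. After irradiation, iNOS-knockout hosts can stop trapping lymphocytes in inflamed nodes, something intact knockouts do perfectly well. With fewer precursors entering the response, removing a suppressor can look like removing a helper.

Your yields are the place to start, but they need baselines. Run infected and uninfected mice for both chimeras, plus unirradiated B6 and knockouts, harvesting before effectors emigrate. For each of the four groups, compute:

Fold swelling = geometric mean infected yield / geometric mean uninfected yield.

Stain an aliquot and repeat this for bystander lymphocytes. Fit `log(count) ~ group * infection` and report the interaction with confidence intervals.

With similar swelling, compare spots per node and see whether the unirradiated mice tell the same story. With a value near one in knockout hosts and clear swelling elsewhere, no normalization can answer the stromal question. Little evidence exists on how often this happens, which is why you should measure it.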